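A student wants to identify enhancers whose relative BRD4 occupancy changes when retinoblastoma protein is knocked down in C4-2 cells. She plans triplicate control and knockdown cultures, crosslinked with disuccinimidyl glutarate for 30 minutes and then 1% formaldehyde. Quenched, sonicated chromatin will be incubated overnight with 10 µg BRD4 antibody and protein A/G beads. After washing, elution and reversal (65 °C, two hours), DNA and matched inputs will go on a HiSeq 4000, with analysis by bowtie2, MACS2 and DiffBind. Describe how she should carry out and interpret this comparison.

Let's follow the chromatin through. DSG reacts with lysines, but BRD4's acetylated docking sites cannot react, and it helps trap this mobile protein. We apply it in PBS, since amines consume it, then add formaldehyde and quench. Cold sonication limits epitope damage, while inputs track fragmentation bias. Protein A/G beads add some background, which washing reduces.

Could DSG's permanent links trap DNA? They mainly join proteins, while DNA is held by reversible formaldehyde links. Two hours at 65 °C is shortish but workable with proteinase K, and any loss should affect both arms similarly.

Could poor immunoprecipitation or sequencing fake differences? That would need a quality gap consistently following condition, which is unlikely with triplicates processed together using ample antibody. We would see it in library complexity, fraction of reads in peaks and replicate clustering.

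So we proceed as planned. We confirm RB knockdown, align with bowtie2, remove duplicates and blacklisted regions, and call MACS2 peaks against inputs. We compare consensus peaks in DiffBind at a 5% false discovery rate, defining enhancers as promoter-distal peaks overlapping C4-2 H3K27ac. Significant sites have gained or lost BRD4 relative to the rest of the genome, which answers her question, although a uniform global shift would be normalised away.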